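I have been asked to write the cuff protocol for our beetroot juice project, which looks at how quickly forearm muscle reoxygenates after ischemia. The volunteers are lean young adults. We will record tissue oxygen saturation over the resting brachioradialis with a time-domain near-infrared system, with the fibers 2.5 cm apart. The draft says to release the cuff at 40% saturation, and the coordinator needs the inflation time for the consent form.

The time depends on how fast the reading falls on this particular instrument. A clinical continuous-wave oximeter can lose roughly 10 percentage points per minute, which would take me from 70% to 40% in three minutes. But slopes do not transfer between devices, because each samples its own tissue volume and applies its own algorithm. Neither deeper sensing nor a calculation from muscle oxygen consumption entitles me to expect that speed.

For our arrangement, with about 4 mm of fat, I should plan on about 4 points per minute.

Time to target = (baseline − target) / rate = (70 − 40) / 4 = 7.5 minutes.

Someone falling at 3 points per minute would need ten minutes, even if the decline stayed linear. I will therefore propose a fixed three-minute inflation, ending near 58%.

The reference data behind that rate are limited, so before the form goes out I will pilot the protocol, record fat thickness, confirm that the finger pulse disappears and fit the first minute of each trace.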